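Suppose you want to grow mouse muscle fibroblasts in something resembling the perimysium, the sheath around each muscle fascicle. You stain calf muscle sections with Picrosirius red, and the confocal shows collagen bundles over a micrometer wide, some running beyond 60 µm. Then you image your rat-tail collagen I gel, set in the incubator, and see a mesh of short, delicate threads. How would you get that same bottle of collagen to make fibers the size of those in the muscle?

Many of you will suggest gelling at 4 °C. Cold does enlarge fibers, but expect it to fall short of what you get by crowding the collagen with polyethylene glycol, or PEG. You might think crowding would multiply nuclei and make a finer mesh. Yet at 100% fractional volume occupancy, where the polymer coils nominally fill the solution, fibers grow longer and thicker.

Hold that occupancy fixed, and PEG size becomes your dial. With 8 kDa, you get long, thick bundles like perimysium. Larger PEG gives shorter, thinner fibers, possibly because viscosity hinders assembly, and uncrowded collagen is finest of all.

So dissolve 8 kDa PEG in PBS at about 400 mg/mL. Mix it 1:1 with 2.25 mg/mL collagen neutralized to pH 7.5, incubate for an hour at 37 °C, and wash twice with PBS.

That dose assumes a 2.5 nm coil radius, and the evidence comes from one laboratory, so bracket it and measure your gels against your sections. Measure stiffness as well, because it may rise roughly fivefold, and your fibroblasts can respond to that too.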